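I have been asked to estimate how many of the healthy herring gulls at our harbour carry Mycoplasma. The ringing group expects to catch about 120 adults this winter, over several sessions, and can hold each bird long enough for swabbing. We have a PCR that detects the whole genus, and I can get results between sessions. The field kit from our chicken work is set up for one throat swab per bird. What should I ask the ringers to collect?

The natural first move is to borrow the chicken routine and swab throats. But if that gave me almost no positives, I could not tell scarce carriage from a badly chosen site. In healthy white-fronted and taiga bean geese shot by hunters, carriage is common by cloacal PCR, yet the throat reveals hardly any of it. That may reflect where the organisms live, though I needn't settle the reason to see that a throat survey can fail badly.

Nor can I simply switch sites, as live gulls could behave quite differently from shot geese. I need both swabs from the first 15–20 gulls, in separate tubes, run through the same genus PCR with positive, negative and inhibition controls. Then I will count the birds positive only at the throat and only at the cloaca. If the cloaca yields carriers and the throat contributes few or none beyond them, the later sessions can be cloacal only. Any other outcome means keeping both. My estimate will be labelled detected carriage.

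I am packing 20 pairs of swabs for the first catch.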